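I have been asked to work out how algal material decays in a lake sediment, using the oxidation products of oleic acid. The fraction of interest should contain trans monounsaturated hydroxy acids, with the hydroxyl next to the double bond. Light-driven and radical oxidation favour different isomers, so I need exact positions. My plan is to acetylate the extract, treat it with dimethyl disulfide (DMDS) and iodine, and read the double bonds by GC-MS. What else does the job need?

I should split the extract and hydrogenate one portion, so that I can place the oxygen independently. Some trans monounsaturated allylic acetates do not give the bis(methylthio) adduct that marks a double bond. They hardly react in a day at room temperature, and after four days they give mainly two isomeric mono(methylthio) thioethers. I could count one compound twice and infer a decay pathway that never operated.

The DMDS portion gets four days, and any thioether pair tells me only which three carbons form the allylic unit. The other portion gets Adams' catalyst and hydrogen in ethanol for 10 hours at room temperature. I then hydrolyse both in acetonitrile/HCl, acetylate, methylate and run GC-MS.

Both the keto and the acetoxy chains from hydrogenation locate the oxygen. For a unit spanning carbons 8 to 10, oxygen on carbon 8 means a 9,10 double bond, while oxygen on carbon 10 means an 8,9 bond. The thioethers overlap, so minor isomers may stay unassigned. I will base the decay argument on the isomers that both portions support.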